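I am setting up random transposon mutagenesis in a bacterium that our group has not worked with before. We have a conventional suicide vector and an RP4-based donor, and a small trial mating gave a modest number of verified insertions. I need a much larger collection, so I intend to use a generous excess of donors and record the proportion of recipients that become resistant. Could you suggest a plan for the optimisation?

Make two changes at the outset: give the vector an entry-exclusion gene, and measure the absolute number of edited cells. Conventional vectors do nothing to stop a recipient being mated repeatedly, and a large donor excess can kill it. The resistant proportion can even rise while your collection shrinks.

Begin by adding trbK, the exclusion gene that matches RP4, under a promoter and ribosome-binding site suited to your organism. It must be on the DNA that enters the recipient, because that is the cell in which it has to act.

Then decide where it goes. The established position is between the transposon ends, where it remains permanently and may influence fitness or future RP4 crosses. If you need neutral insertions, make a backbone version too and test them side by side, since temporary protection from that position has not been demonstrated.

Next, examine the genome for restriction and CRISPR systems. Eliminate or methylate restriction sites and avoid CRISPR targets. A cell that destroys the vector cannot express trbK and remains exposed.

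For the pilot, use the original and modified vectors at 1:1, 10:1 and your planned ratio, with three replicates each. Hold recipient input and mating time steady, and treat a donor-free sample identically.

Afterwards, select against donors and count all viable recipients as well as edited ones. Divide viable recipients by the donor-free value to obtain survival. If it sinks as donors increase and trbK brings it back, you are seeing lethal zygosis. Choose conditions by edited cells per mating, and cut the ratio or duration if losses remain.

Finally, optimise transposase expression, because keeping cells alive may merely stop yield from declining. Verify the gain by counting unique insertions.

The host range of protection is unknown, and editing gains beyond 10:1 are untested, so let your pilot decide. If your organism already survives well, the original vector may be enough.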